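Why would a working sensor give no signal? I've been reading about aptamers, short DNA strands that report a molecule by changing shape as they bind it. Their signal can disappear or invert with temperature while binding continues, probably because the unbound shape changes. Screening at a single temperature can therefore discard a good strand.

What I take from this is that a shared setting tests how well each candidate suits that setting, along with its quality.

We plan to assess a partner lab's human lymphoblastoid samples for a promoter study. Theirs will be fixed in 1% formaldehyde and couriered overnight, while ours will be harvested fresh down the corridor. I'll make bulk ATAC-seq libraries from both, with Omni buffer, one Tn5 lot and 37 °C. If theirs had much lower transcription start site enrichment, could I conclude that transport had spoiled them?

My candidates are fixed and native nuclei, and I too would be screening at one temperature. It favours ours, so even perfectly preserved samples could look spoiled, and I'd reject a usable supply.

I couldn't draw that conclusion. Fixed nuclei do poorly at 37 °C and gain about 1.5-fold in enrichment at 55 °C, whereas native nuclei decline. The reason is untested, and some gap remains. To judge transport, I'll fix some of our own cells identically and tagment both fixed sets at 55 °C for 30 minutes. I'll keep that temperature for the promoter study, accept slightly lower enhancer coverage, and allow for half or more of the reads being mitochondrial.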